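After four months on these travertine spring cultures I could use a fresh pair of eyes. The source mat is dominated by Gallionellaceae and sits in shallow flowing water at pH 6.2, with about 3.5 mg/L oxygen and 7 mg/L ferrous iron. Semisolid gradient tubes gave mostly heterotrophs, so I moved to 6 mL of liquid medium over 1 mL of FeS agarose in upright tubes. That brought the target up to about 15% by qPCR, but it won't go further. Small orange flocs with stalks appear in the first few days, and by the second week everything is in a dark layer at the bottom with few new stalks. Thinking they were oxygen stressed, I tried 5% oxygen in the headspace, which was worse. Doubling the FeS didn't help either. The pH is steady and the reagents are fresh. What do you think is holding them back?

My best bet is that they run short of oxygen once they sink. The early stalks show that the medium supports growth, but mineralised flocs then settle onto FeS, which consumes nearly all the oxygen at its surface. Their spring supplies about 110 µM continuously. That would also explain why 5% oxygen hurt and extra FeS did nothing.

I'd tackle the possibilities in this order:

1. Settled flocs are starved of oxygen. Give them an FeS-free shelf to land on. In a 10 mL tube, set 1 to 2 mL of medium with 0.5% agarose. Tilt to 45° and set 0.5 to 0.8 mL of FeS agarose on one side, leaving part of the base bare. Add 4 mL of liquid medium and go back to air levels. In blanks, check shelf oxygen by microelectrode and Fe(II) by ferrozine, adjusting liquid depth or plug size towards spring values. Transfer orange flocs from the shelf every three to five days, while they are still making stalks, since waiting favours heterotrophs.
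2. Contact with the plug is harmful. The dark layer could contain sulfide or iron reduced by heterotrophs living on agarose. Omit the plug and feed 100 to 200 µM ferrous chloride from an anoxic stock, close to the spring's 125 µM, topping up when ferrozine shows it running low.
3. The medium lacks something. Travertine springs are usually rich in minerals and CO2, so match the site's major ions and alkalinity and set the pH with CO2. About 10 mM bicarbonate under 30% CO2 gives roughly pH 6.2 to 6.3. Filtered spring water would also cover trace nutrients.

To separate these, split one young culture into triplicates of your current tubes, shelf tubes, shallow cultures (about 5 mm deep) with ferrous chloride, and the latter made with spring water. After one and two weeks, compare fresh stalks and target copies per mL, since percentages can hide growth. If all the new setups improve, it was probably oxygen. If only those without plugs do, blame the plug, and if only spring water works, blame the medium.

Should none of them take off, drip medium over fresh mat on glass wool, adding anoxic Fe(II) through a separate line at the inlet. That mimics the spring and washes out unattached heterotrophs.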